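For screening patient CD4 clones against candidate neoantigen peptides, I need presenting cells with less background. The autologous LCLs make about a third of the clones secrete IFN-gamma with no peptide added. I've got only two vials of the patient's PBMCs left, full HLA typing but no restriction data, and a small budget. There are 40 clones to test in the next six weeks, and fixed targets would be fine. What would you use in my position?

I'd let the clones present to each other. Activated human T cells express HLA class II, so you get autologous presentation without EBV antigens, restriction data or PBMCs.

Use clones 10 to 14 days after restimulation, washed and rested overnight without IL-2. Plate 20,000 to 50,000 per round-bottom well in human serum medium with 1 to 10 µM peptide, and measure IFN-gamma overnight. Include DMSO and anti-CD3 controls, and pilot a few clones first.

If responses are weak, expand PHA blasts from part of one vial with IL-2 for two weeks, check HLA-DR, then peptide-pulse and wash them. CD40-activated B cells cost more but suit long peptides that need processing.

Your LCLs remain fine for the quiet two thirds. For the rest, fixing alone probably won't remove the background, but acid stripping can clear class II epitopes. Try 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise, wash and fix before epitopes return, then peptide-pulse. Not every epitope may strip, so check that background falls and a known peptide still works.

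Confirm hits against wild-type peptide.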